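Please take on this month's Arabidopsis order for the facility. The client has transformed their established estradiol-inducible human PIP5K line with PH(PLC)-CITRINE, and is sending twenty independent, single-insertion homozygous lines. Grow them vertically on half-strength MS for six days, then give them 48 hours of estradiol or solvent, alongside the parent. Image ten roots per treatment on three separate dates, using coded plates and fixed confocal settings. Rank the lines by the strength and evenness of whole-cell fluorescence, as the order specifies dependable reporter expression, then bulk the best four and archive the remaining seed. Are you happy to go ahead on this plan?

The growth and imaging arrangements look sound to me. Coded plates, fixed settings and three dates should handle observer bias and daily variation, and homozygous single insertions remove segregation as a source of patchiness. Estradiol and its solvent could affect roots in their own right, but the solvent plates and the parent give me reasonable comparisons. Does anything in this ranking depend on how the reporter responds to the kinase? It would if I were scoring membrane recruitment, or using the images to decide which lines make the most PI(4,5)P2. However, the order asks for dependable reporter expression, and I am measuring fluorescence over the whole cell. Citrine contributes to that signal whether it sits in the cytosol or at the membrane, so the measurement suits the request whether or not induction moves it.

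All twenty lines also come from one established kinase parent, so I am choosing among reporter insertions and making no claim about lipid levels. The solvent plates will show expression without induction, and the archived seed leaves the client other lines to return to.

I am happy to go ahead as written. I will rank the lines on strength and evenness across the three dates, bulk the best four and archive the rest. My report will note that the ranking describes reporter expression only.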